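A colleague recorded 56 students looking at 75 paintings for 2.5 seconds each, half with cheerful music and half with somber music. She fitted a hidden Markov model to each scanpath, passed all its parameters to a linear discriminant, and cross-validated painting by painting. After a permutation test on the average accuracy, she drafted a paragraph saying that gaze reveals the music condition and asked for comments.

The claim is provisional because it rests on one random initialization of the models. Another seed could reverse the significance decision despite the many paintings. Her test takes the fitted parameters as given, so more permutations would not help.

The main revision is to repeat everything, from model fitting onward, under ten or more preselected seeds, preserving the number and order of states. The manuscript should show each run's mean and median accuracy, permutation baseline and p-value. Keeping the best run, overall or per painting, would inflate performance. Disagreement about significance should be reported as a fragile result.

She should also inspect that baseline, using roughly 2,000 reallocations of music condition among students. It belongs near 50%. Using every parameter can magnify leakage, so she should start from one principal component, confine scaling and all later fitting to training folds, and never standardize the music groups separately.

The median may prove steadier than the mean, but it needs its own permutation distribution, whose center can exceed 50%.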